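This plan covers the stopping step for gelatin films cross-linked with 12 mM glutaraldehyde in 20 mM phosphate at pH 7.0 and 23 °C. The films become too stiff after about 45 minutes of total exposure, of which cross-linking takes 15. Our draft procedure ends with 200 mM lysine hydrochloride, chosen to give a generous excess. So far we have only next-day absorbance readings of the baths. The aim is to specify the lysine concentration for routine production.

The primary outcome will be apparent conversion at 30 minutes, the time left for quenching. Next-day readings cannot rank the doses, since fast and slow mixtures can end at the same color. Nor can the largest dose be presumed fastest. Lysine hydrochloride supplies equimolar chloride, and the added salt may slow the reaction enough to outweigh the extra amine.

**Conditions.** Film-free solutions will be prepared in triplicate at 20, 50, 100, 150 and 200 mM lysine hydrochloride, from stock adjusted to pH 7.0. Glutaraldehyde, buffer and temperature will match production, and pH will be monitored. A sixth condition will combine 50 mM lysine hydrochloride with 150 mM NaCl.

**Readings.** Absorbance at 437 nm will be recorded at five-minute intervals through 30 minutes, and again at one and 24 hours, with baselines subtracted. Cloudy samples will be remade because they scatter light.

**Calculation.** The 24-hour plateau common to several high doses will define A∞. Every curve will be expressed as X(t) = A(t)/A∞. Scaling curves to their own endpoints would flatter low doses that react incompletely. No rate law will be assumed.

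**Decision.** The highest mean X at 30 minutes will determine the dose, with ties going to the lower salt load. Final conversion will be reported separately. A shift of the NaCl condition toward the 200 mM curve will indicate a salt contribution, without separating chloride from ionic strength.

**Verification.** Films will be quenched, washed and tested for stiffness immediately and the following day. Some stiffening during the quench is expected, but it should cease after washing.

**Limits.** We anticipate an optimum near 50 mM, although support for that figure is narrow and diffusion into films may alter it. Colorless products escape this measurement, so residual aldehyde will also be assayed directly, and that assay will prevail in any disagreement.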